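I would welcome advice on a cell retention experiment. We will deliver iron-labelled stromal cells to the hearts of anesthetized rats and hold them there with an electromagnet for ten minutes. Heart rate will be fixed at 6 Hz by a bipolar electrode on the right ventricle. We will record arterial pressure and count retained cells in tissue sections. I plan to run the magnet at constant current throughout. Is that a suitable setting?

Yes, constant current suits this experiment. A sustained field is a problem when loose magnetic particles must themselves trigger the beats. In rats paced that way at 5 Hz, a holding current one-quarter of the pulse size, or 40 ms gaps, nearly abolishes capture even though particles remain. Such work calls for brief square pulses with the field off most of the time.

Your beats come from an electrode. The cells only have to stay in place, and interrupting the field would give blood a chance to remove them.

Find the electrical capture threshold and set the stimulator with your usual margin. Position the magnet, turn it on, and confirm on the pressure trace that each stimulus produces a beat. Then deliver the cells, keeping magnet distance, current and holding time the same across animals. Watch the coil temperature, since continuous operation can overheat it. If beats are missed, check electrode contact and stimulator output as you normally would.

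Keep the field on for the whole ten minutes and count the cells as planned.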